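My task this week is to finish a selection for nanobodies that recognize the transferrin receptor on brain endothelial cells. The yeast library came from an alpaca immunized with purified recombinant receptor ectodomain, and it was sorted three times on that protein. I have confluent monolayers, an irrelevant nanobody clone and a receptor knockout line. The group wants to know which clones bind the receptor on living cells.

Could the matrix under my monolayers take over the selection? That becomes a danger when immunization or sorting uses tissue membranes, whose residual matrix enriches its own binders. This library was raised and sorted on one purified protein, so that source is absent, and I have no reason to prepare decellularized subtraction plates.

I'll pan directly on the cells at 4°C, divide recovered yeast by applied yeast, and compare with the irrelevant clone. Once recovery is clearly higher, I'll pick colonies and keep those that bind parental cells but not the knockout.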